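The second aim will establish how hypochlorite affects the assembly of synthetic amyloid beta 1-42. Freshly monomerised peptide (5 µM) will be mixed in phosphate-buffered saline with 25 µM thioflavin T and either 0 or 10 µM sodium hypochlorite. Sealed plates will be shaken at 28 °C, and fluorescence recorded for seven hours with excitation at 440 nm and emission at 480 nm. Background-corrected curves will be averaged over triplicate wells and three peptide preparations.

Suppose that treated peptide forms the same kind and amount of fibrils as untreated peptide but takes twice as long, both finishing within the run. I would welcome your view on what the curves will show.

Comparing these curves assumes that a given amount of fibril produces the same fluorescence in both sets of wells. Only the treated wells expose thioflavin T to oxidant, so any dye damage would not cancel, and background subtraction would not correct a loss of sensitivity. The question is how much dye could be affected.

Hypochlorite is present at two equivalents per peptide. Met35 reacts extremely rapidly and should consume about half of it. The three histidines, two lysines, amino terminus and tyrosine provide roughly 35 µM of further targets for the remaining 5 µM. Free hypochlorite should therefore disappear well before appreciable fibril growth, leaving much less reactive chloramines. Even if all of that remainder destroyed dye one for one, 20 µM thioflavin T would survive, and the entire dose could remove only about 10 µM on that basis. The remaining dye would still be ample for fibrils made from 5 µM peptide. Halving the signal would require far greater depletion, and an early loss of dye would mainly change the height of the curve without doubling its half-time. Adding hypochlorite after the peptide ensures that this competition operates.

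A second possible difference is that oxidised fibrils bind the dye or enhance its fluorescence differently. That can matter when morphology changes, but the fibrils here are stipulated to be of the same kind and amount, so there is little reason to expect a large difference in brightness.

Both curves should therefore be sigmoidal and reach approximately the same plateau, with the treated curve showing a longer lag and taking about twice as long to reach half-maximum. If the whole process slows uniformly, its steepest slope will also be about half that of the control. Treated wells will read lower during growth and then catch up within the seven hours, correctly reporting delayed assembly.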